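A brightly dyed preparation of virus-like particles seems to show that those particles took the dye well. Yet small membrane vesicles purify alongside them and react with the same label. Although they are a minority, these vesicles can carry nearly all of the fluorescence.

Protein assays on isolated fat cells mislead similarly. Albumin from the isolation buffer outlasts several washes and is counted as cell protein, so gels receive too little of the real sample. Both measurements respond to a companion that purification failed to remove.

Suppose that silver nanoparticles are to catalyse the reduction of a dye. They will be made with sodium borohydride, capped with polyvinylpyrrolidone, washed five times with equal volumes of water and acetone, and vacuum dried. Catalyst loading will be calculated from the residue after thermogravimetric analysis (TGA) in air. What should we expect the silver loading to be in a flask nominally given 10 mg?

The residue, like the fluorescence and the protein reading, is a total credited to one ingredient. Anything that follows the particles through washing and withstands the furnace will enlarge it. Here the counterpart of the vesicles and albumin is sodium borate, formed from the reductant. Expect less than 10 mg of silver, and hence an understated activity per milligram. A shortfall of around a sixth is plausible, but the evidence is too thin to supply a correction factor.

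Borate dissolves poorly in acetone-rich mixtures and can precipitate afresh at every wash. On heating it loses water but stays in the pan, so even a flat plateau gives only an upper bound on silver. Digest a weighed portion in nitric acid, measure silver by atomic absorption, and divide 10 mg by the measured fraction to find the powder required.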